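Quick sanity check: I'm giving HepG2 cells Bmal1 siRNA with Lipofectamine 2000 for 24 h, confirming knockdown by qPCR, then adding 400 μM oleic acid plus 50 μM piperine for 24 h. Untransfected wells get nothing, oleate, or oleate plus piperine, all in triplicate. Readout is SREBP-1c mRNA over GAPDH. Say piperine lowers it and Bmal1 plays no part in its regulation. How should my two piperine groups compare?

Let's follow the signal from the medium to the final ratio. Our two piperine groups receive the same oleate and drug, but one also has less Bmal1 and has been exposed to siRNA and Lipofectamine. We've assumed Bmal1 is irrelevant, so any difference would have to come from the transfection.

First, piperine has to reach the cells. Could leftover transfection lipid soak it up or add to the fat load? We have about 14 μg/mL piperine and 113 μg/mL oleate, against roughly a few μg/mL of reagent at a usual dose, and less after a medium change. That is a small addition beside the oleate and any albumin carrying it, so both groups should see nearly the same exposure.

Next, the cells make and degrade SREBP-1c message. Cationic lipid and siRNA can cause stress or off-target changes in lipid genes, and untransfected wells don't control for those. To erase piperine's effect, though, they would need to shift this particular transcript about as much as the drug does. We harvest 48 hours after transfection began, when acute effects should be easing, and with healthy cells at an ordinary dose a modest offset is more likely than a lost response.

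Finally, we extract the RNA, reverse-transcribe it and divide by GAPDH. Cells or RNA lost along the way take both transcripts with them, so those losses largely cancel.

We should therefore see similar SREBP-1c/GAPDH in the two piperine groups, both below oleate alone, with no rebound after Bmal1 knockdown. If a rebound did appear, we would need non-targeting siRNA and knockdown wells, each given oleate with and without piperine, before attributing it to Bmal1.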